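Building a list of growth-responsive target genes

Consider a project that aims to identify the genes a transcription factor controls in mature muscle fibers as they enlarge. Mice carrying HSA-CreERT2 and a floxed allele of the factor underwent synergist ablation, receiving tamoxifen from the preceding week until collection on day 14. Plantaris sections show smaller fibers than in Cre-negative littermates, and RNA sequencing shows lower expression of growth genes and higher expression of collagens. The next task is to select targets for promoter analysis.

A list drawn directly from these data could assign the consequences of failed fusion to the factor's action in fibers. Overload activates satellite cells, whose progeny turn on skeletal actin as they differentiate. Tamoxifen then appears to delete the gene in them too, probably before they fuse. Poor fusion alone can remove over half the growth and increase fibrosis.

Select targets from a cohort induced at rest. Give five daily doses on days −18 to −14, operate on day 0, and give no further drug. Confirm deletion in unoperated muscle.

Fusion will import intact alleles, so measure restored expression within fibers by in situ hybridization. The unrecombined share of myonuclei is approximately 1 − e × N0/N1, where e is initial deletion efficiency and N0 and N1 are nuclei per fiber after sham surgery and overload. Prioritize changes that persist in this cohort. Those that disappear remain unresolved if re-expression is substantial.

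Evidence for progenitor deletion is indirect and differs among laboratories. Test sorted myogenic cells, including differentiating ones, for recombination on days 3–7 under both schedules.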